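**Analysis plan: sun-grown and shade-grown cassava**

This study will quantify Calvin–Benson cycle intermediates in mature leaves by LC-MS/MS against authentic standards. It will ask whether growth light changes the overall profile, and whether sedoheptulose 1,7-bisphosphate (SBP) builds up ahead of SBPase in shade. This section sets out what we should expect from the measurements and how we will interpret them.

Whole-leaf extraction yields one SBP total, regardless of how much participates in photosynthesis. In cassava, roughly half can remain unlabelled after an hour of ¹³CO₂, so our totals may overstate the active pool.

All profile comparisons will be run with and without SBP, and we will rely on those that agree. To assess build-up, we will label about three leaves per light treatment, sampling at 30 and 60 minutes. SBP will be retained if it labels like adjacent intermediates, and otherwise omitted. Should labelling prove impossible, SBP-dependent findings will be declared unvalidated.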